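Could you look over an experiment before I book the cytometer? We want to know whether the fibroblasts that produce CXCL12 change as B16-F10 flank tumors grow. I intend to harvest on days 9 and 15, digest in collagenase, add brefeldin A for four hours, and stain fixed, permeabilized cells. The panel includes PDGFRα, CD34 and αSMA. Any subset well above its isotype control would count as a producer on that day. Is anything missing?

You need a surface-only CXCL12 stain at both harvests. In B16-F10 digests handled this way, CD34-high and CD34-low αSMA-low fibroblasts both stain strongly, but the second group has most of its signal on the outside. Cxcl12 transcript is enriched in the first. Your rule would pass both, because antibody bound to external CXCL12 is specific staining and clears the isotype threshold. Four hours of brefeldin A won't strip that protein off.

Use this procedure on each day.

1. Digest the tumors with matched timing, and set aside live cells for transcript analysis.
2. Complete the brefeldin A incubation, chill the suspension, and apply a viability dye and your surface lineage markers.
3. Make two aliquots per tumor. Stain the first for CXCL12 in the cold with membranes intact, and wash thoroughly.
4. Fix and permeabilize both, and stain both for αSMA. Add the same CXCL12 antibody at this stage to the second aliquot only.
5. Carry a separate background control through each route. For every subset, plot the surface and permeabilized readings against their respective controls.
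6. Check Cxcl12 expression subset by subset. Single-cell RNA sequencing will do, as will qPCR on sorted populations with a known producer for comparison.

Give the split priority when you allocate cells. Without it, a rise between days 9 and 15 could be extra protein on the membrane, and you would score it as a new producing population.

Describe any external pool as a property of the digested cells, since it might form during the warm steps. Don't rule a subset out because of that pool, either, as cells with ample transcript remain candidate sources.

Replace your scoring rule with this one: on either day, a subset whose signal is mostly external is reported as having surface-associated CXCL12, and it counts as a producer only when transcript evidence agrees.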